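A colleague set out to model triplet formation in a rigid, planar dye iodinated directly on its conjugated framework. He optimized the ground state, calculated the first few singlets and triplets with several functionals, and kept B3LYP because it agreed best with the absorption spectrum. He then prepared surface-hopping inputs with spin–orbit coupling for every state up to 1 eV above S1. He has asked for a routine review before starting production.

The benchmark stops below the states it most needs to test. Low ππ* states typically have mutual spin–orbit couplings (SOC) of a few cm⁻¹. Their couplings to iodine's in-plane lone-pair excitations (nπ*) can reach 1,000 cm⁻¹, so those states can contribute from about 2 eV above S1. Because they have charge-transfer character, B3LYP can lower them by upwards of 1 eV, inflating mixing that scales roughly as (SOC/gap)². The bright band reveals none of this. I recommend the following revision.

1. Build an ADC(2) reference at the ground-state geometry. Begin with about ten states of each spin, and extend it until every iodine's nπ* states and the lowest C–I πσ* and nσ* states are present.

2. Recompute with the candidates, including hybrids near 50% exact exchange, such as BHLYP and M06-2X. Use one triple-zeta basis and iodine pseudopotential throughout, and use the Tamm–Dancoff approximation if production will.

3. Align states by orbital character. Record energy, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, where c_ia is the normalized amplitude from occupied orbital i to virtual orbital a. Values under 0.3 suggest charge transfer. Expect about 0.15–0.2 for nπ* and 0.45–0.75 for ππ*.

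4. Eliminate functionals that place nπ* or σ* states much too low. This is the decisive step. Rank the others on singlet and triplet energies and ordering, tolerating an S1 that is 0.4 eV or more too high if needed. B3LYP can still supply a separate absorption spectrum.

5. Replace the 1 eV cutoff with a state count that covers the strongly coupled entries in the table.

6. Follow energies and SOC toward the excited-state minimum, with ADC(2) if affordable. Also bend the dye out of plane, which mixes iodine character into the ππ* states and increases their SOC.

This approach rests on few molecules, and its effect on crossing times is unmeasured. He should expect imperfect agreement with ADC(2) and report the remaining errors.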